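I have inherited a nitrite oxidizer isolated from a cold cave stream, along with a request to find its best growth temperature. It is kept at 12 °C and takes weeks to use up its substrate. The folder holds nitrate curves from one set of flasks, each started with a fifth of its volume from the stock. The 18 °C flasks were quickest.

That inoculum allows only log2(5), or about 2.3, doublings, too few to show that 18 °C is sustainable. Cells can start quickly and still be slowing after a second passage. I will run 18 °C, its neighbors and a 12 °C control through at least three passages, transferring at identical dilution and nitrate concentration. The fastest temperature whose rate holds relative to the control is my optimum. The warning comes from one ammonia oxidizer, so these transfers will show whether it applies here. I should reserve about a year for the coldest flasks.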